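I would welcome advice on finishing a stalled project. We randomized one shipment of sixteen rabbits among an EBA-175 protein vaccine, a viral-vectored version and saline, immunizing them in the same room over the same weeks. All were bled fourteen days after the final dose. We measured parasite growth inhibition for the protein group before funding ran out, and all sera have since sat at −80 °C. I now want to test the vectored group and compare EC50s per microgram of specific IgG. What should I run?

Run the stored sera from all three groups together. You do not need more animals.

I would ask for a freshly immunized comparator if your protein group had come from an earlier cohort. Separate cohorts can differ two- to threefold in antibody potency despite an identical vaccine, and sharing assay plates does not correct that. Your rabbits were randomized from one shipment and immunized concurrently, so only the measurements were separated in time. Repeating the protein group's assays deals with that.

Purify IgG from each rabbit and quantify specific IgG in one session against the same tag-free antigen. Titrate the samples with groups balanced across plates. Multiply each well's total IgG concentration by the animal's specific-to-total ratio, fit a four-parameter logistic curve against log concentration, and interpolate each vaccinated rabbit's EC50.

Report the geometric mean ratio between vaccines with its confidence interval, using the new measurements and remembering that a nonsignificant difference does not establish equivalence. The protein group's earlier values give you a useful check for drift or storage damage.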